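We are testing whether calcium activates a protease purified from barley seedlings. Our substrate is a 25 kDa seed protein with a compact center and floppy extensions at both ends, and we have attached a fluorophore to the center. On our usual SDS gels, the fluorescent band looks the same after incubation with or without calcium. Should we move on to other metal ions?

Keep calcium on your list for now. It could trigger a short terminal clip that leaves your centrally labeled protein looking whole, as blunt DNA does with SPRTN and histone H1. To find out, prepare two versions, each with one dye at a different extreme end, and remove all free dye. Run time courses on Tris-Tricine gels, retaining the front, and scan complete lanes before staining. Even a tiny peptide indicates activation if it accumulates beyond calcium-free and protease-free controls while full-length fluorescence drops.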